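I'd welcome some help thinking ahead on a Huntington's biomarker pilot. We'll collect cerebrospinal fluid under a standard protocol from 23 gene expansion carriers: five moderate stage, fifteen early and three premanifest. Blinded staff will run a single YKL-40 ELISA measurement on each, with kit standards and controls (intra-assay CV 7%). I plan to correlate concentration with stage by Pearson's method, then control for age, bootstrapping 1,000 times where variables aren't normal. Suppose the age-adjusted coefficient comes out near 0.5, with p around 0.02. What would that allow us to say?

Let's start with what the plate sees, which is antibody binding to YKL-40. In cerebrospinal fluid, that protein comes largely from astrocytes and other glia, and it rises with ageing and with several neurological diseases. So we ask what could produce our correlation if Huntington's stage had no bearing on it.

Age is the strongest candidate, because later-stage carriers tend to be older. With age alone at work, we would expect a positive raw correlation that collapses towards zero after adjustment. Ours stays near 0.5. Leftover confounding would need a markedly curved age effect or almost no overlap in age between stages. We can check both on a plot, but modest curvature is unlikely to supply that much association.

Could single wells mislead us? A 7% CV is small beside the likely spread between people, which is roughly tens of percent. Random error of that size would slightly weaken a correlation, and we have no reason to expect it to track stage.

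Then we look at who determines the slope. With fifteen people in the middle category, it rests mostly on three premanifest and five moderate carriers. One extreme value could matter, and bootstrapping can't add information about those small groups. Leaving out each person in turn and checking a rank correlation will show whether that happens, and whether treating the stages as evenly spaced matters. This mainly limits precision: the 95% interval is roughly 0.1 to 0.75.

We could therefore say that, among these carriers, higher cerebrospinal YKL-40 is associated with more advanced stage after allowing for age. That is a sound pilot finding of uncertain strength, and it justifies a larger longitudinal study with matched controls. We could not yet claim that levels exceed those in non-carriers, rise within individuals, predict progression or are specific to Huntington's disease.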